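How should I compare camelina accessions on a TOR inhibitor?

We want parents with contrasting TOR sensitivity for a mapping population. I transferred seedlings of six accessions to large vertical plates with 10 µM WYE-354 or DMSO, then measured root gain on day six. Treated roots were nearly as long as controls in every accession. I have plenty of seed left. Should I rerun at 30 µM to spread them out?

Find out when the drug acts before raising the dose. In Arabidopsis, inhibition by 10 µM WYE-354 can wear off after a day or two. Precipitation is a plausible but unproven reason, and 30 µM may just give you more crystals. If roots are slowed for only a third of the assay, expect the total to show roughly a third of the inhibition, with accession differences shrinking too. The evidence is narrow, so establish the pattern in camelina with a pilot.

1. Pour fresh plates and store them in the dark. Keep DMSO identical, for example at 0.1%, and give every accession replicate drug and solvent plates.
2. Score each tip's position on the plastic at transfer, then every 24 hours for six days. This is the change that matters most. Check for precipitate at each visit.
3. Scan with a ruler at the end and measure along each root from mark to mark.
4. For every accession and day, compute R = mean treated segment length / mean control segment length. Both must come from that accession and that day. Running totals would blur any recovery.
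5. Graph R over time, using variation among plates for the error bars.
6. Use the pilot to select a single window for all accessions. If R dips and heads back to 1, take the early inhibited days and record recovery time as a separate result. If it settles at a low plateau, use the plateau or total growth.
7. In the main run, model log growth in that window against accession, treatment and their interaction, allowing for plate. The interaction tests for differing sensitivity. Present all six days as well.

Run AZD-8055 alongside, since it inhibits TOR durably. Recovery on WYE-354 alone points to a problem with that compound and should not be scored as resistance. Before crossing, confirm your parents with roughly 0.03–10 µM AZD-8055, comparing the concentrations that halve growth.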